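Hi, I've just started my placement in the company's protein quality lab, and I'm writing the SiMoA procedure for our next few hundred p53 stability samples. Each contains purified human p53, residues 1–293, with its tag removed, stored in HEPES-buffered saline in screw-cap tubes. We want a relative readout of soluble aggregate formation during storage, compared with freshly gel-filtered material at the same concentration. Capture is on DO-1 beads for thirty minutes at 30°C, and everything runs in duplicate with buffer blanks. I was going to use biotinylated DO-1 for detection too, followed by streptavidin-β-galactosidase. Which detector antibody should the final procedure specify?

Using one antibody on both sides of a sandwich makes sense only if the unaggregated protein carries a single copy of its epitope. DO-1 recognises a short linear sequence around residues 20–25, present once per chain. A captured monomer therefore has nothing left for the detector to bind, whereas an aggregate offers spare copies. The obvious objection is that native p53 is a tetramer and would give signal without aggregating. However, the tetramerisation domain lies at roughly residues 325–355, and your construct ends at 293. It should be monomeric, and there is no remaining tag to make it dimerise.

Epitope burial is the next concern. Aggregation is driven mainly by the DNA-binding core, while the DO-1 site sits far out on the disordered N-terminus and should remain largely accessible. Signal per unit mass will vary with aggregate size, which would undermine an absolute percentage but is acceptable for your relative readout. A detector against a different, normally exposed epitope would be worse, because it would also count the abundant monomer.

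The assay could conceivably create aggregates, since the p53 core is only marginally stable. But 30°C is well below its melting temperature in the low forties, the exposure is short, and the fresh reference receives identical treatment. Monomer will also occupy capture sites, although comparing at matched concentration keeps that competition similar while aggregates remain a minority. The buffer blanks reveal detector sticking to beads, and the gel-filtered material establishes the background from unaggregated protein. None of this warrants changing your design.

Specify biotinylated DO-1 as the detector, followed by streptavidin-β-galactosidase, as you planned. I am confident that this is the right pairing for a relative measure of soluble aggregates of this construct.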